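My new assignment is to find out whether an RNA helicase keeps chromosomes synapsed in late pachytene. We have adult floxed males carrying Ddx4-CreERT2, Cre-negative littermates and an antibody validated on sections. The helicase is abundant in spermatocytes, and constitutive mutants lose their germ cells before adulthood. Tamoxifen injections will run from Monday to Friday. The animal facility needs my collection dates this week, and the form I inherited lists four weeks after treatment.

First I need a closely spaced pilot starting on the Friday of the last injection, so that I can catch depleted cells while they are still alive. I will request days 0, 2, 4, 6 and 8, giving up the last two if males run short. Abundance is no guarantee of persistence, since spermatocytes can lose a protein in days without dividing. If they die and their precursors arrest, four weeks would leave me scoring escapers and calling the helicase dispensable. The constitutive phenotype makes that a real risk.

For each date I need late pachytene cells per tubule cross-section, compared with injected littermates. Peanut agglutinin will give me tubule stage, SYCP3 and H1t will identify the cells, and TUNEL will show where death occurs. Proportions from spreads cannot supply those counts.

I will also co-stain for helicase and keep separate negative fractions for zygotene and pachytene. Blotting whole testis would mix up protein loss with cell loss.

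My yield is the count times the negative fraction. I will settle on the first date when most late pachytene cells are negative and their numbers still resemble controls, even if depletion is incomplete. That might be Sunday, day 2, but the timing has a narrow basis and may differ for this gene. Stable counts with improving depletion would justify a longer pilot.

If pachytene cells become both scarcer and more often positive while zygotene cells stay negative, I will suspect death or upstream arrest, though I will not have traced either directly. Every experimental male gets his own depletion check.

Lastly, pachytene takes about a week, so Sunday's late pachytene cells will have left zygotene before Friday. If Friday's zygotene cells still have helicase and normal RPA2 foci, any defects probably began within pachytene. That would test maintenance of synapsis, which is the question I was given.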